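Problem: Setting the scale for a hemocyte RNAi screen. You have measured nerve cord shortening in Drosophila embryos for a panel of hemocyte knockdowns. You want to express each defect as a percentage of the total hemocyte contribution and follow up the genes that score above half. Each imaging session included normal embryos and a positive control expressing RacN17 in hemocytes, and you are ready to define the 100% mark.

Solution: Anchor the scale with serpent mutants that make no hemocytes, verified by staining whole embryos before condensation and afterward. RacN17 confines living cells to the head, where collagen IV keeps accumulating. The embryos suffer gut herniation, cord deformation and poorer shortening than hemocyte-free embryos, which stretches your scale and can hide real hits. Using S for fractional shortening, score each knockdown as 100 × [S(control) − S(knockdown)]/[S(control) − S(hemocyte-free)]. Too little evidence exists to convert between the two anchors, so image both if you want to see the gap.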